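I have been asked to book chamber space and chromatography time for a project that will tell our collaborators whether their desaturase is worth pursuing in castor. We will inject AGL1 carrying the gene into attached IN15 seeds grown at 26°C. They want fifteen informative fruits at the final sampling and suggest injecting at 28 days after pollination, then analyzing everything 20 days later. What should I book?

Before counting plants, I need to ask how many seeds will be alive to analyze. On their schedule, hardly any will be, because injection at 20–30 days makes nearly all abort within 20 days. A quick look on day five could falsely reassure me, since the losses are not finished by then.

I'll move injection to about 40 days. That still costs half the fruits or a little more. Waiting until 50 would spare more, but oil synthesis is slowing by then, and oil is what they care about.

If I assume 40% survival and 60% expression among survivors, I need 15 ÷ (0.4 × 0.6), or 63 fruits. The empty vector needs its own set, injected and picked at matching ages.

One instrument booking won't do either. With glycinin-driven LfKCS, a trace fatty acid can rise at five days and be back to normal at 20. Their desaturase may behave differently, but I don't want them dropping it because I looked too late.

I'll reserve the chamber through 60 days after pollination, tag 126 fruits plus extras for early samples, and book expression checks and chromatography for 5, 10 and 20 days after injection.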